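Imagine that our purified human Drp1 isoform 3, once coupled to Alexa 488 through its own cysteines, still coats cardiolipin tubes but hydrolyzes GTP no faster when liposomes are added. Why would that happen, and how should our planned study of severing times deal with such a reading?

Alexa 488 maleimide on native cysteines does essentially abolish lipid stimulation, sometimes with binding intact. The mechanism is unresolved, as it is for the impairment caused by GFP at either end, so we will assign no cause.

We will drop that conjugate. Because labs' findings diverge, each replacement will be tested alone for tube binding and for faster GTP hydrolysis with cardiolipin liposomes. Candidates include either mEGFP fusion and BODIPY-FL iodoacetamide. We will start with C-terminal mEGFP and, once it passes, time severing with it mixed 1:1 with unlabeled Drp1.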